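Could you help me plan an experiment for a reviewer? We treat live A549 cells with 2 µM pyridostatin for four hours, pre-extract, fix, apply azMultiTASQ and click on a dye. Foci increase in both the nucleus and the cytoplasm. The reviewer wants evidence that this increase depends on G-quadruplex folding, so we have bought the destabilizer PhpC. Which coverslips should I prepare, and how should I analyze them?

The usual design compares pyridostatin with and without PhpC, but it can miss real suppression because PhpC alone may raise counts under your protocol. Allow for roughly 1.5-fold in nuclei and four- to fivefold in cytoplasm. Those estimates rest on limited evidence, so measure your own baseline.

1. Prepare vehicle (V), pyridostatin (L), PhpC-only (P) and combination (PL) coverslips in every independent repeat.
2. Give 20 µM PhpC one hour ahead of your four-hour treatment. It binds weakly, so keep pyridostatin low.
3. After fixation, apply 20 µM probe for one hour, then click on the dye.
4. Score the compartments separately at fixed thresholds, omitting nucleoli and watching for merged foci.
5. Compare each rise with its own background using R = (PL/P)/(L/V), and test log R against zero across repeats.

Tell the reviewer that PhpC suppresses the response if L/V clearly exceeds one, R is reliably below one, and PL − P is less than L − V. That last check matters because a raised baseline reduces fold changes automatically. Show P/V as well.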